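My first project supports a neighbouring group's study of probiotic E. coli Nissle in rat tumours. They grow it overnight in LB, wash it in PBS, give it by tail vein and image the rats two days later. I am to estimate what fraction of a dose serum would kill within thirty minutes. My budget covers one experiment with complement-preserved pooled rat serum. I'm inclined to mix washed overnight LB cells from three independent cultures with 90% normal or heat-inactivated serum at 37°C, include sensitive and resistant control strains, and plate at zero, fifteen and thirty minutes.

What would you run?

The strongest feature of this design is that the bacteria are prepared the way the rats receive them. Overnight growth in LB affects the capsule and envelope, and stationary cells can resist complement differently from growing ones. That might mislead in a general study of Nissle, but here it is the state that matters, and switching to log-phase cells would answer the wrong question.

PBS brings no calcium or magnesium, both of which complement needs, but at a tenth of the volume it should leave ample amounts from the serum. Using 90% serum also keeps conditions near those in blood and makes complement exhaustion unlikely at an ordinary assay inoculum. The sensitive strain will show whether the pool has retained its activity.

Serum feeds bacteria as well as killing them, so growth could conceal some deaths, although washed stationary cells are unlikely to divide much in thirty minutes. It can also clump cells, which lowers colony counts without killing. Antibodies largely survive heat inactivation, so that kind of loss should appear in the heated arm too, as should most complement-independent killing. Serum carried onto the plates is a small worry, because routine serial dilution effectively stops complement attack.

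Nissle has a short O-antigen, so substantial killing would be plausible, though its capsule makes the extent hard to predict. Even heavy killing would be compatible with tumour colonisation, since a few survivors can multiply over two days. The figure will describe serum alone, without clearance by the liver and spleen.

I would run it exactly as proposed. For each culture, calculate the fraction killed as one minus the thirty-minute count divided by the starting count, and give the neighbouring group the mean and spread, with the heat-inactivated result alongside to show how much is attributable to complement.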